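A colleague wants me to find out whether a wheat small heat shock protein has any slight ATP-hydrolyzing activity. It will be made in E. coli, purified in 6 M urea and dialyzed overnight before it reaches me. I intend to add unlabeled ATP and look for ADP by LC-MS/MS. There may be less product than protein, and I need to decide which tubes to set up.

Ordinarily I would subtract an ATP-only blank, but any ADP arriving with the protein would then count as product. Synechocystis PspA refolded from urea can show ATP and ADP without receiving either, so I should check this wheat protein too.

I'll incubate and extract a matching portion without ATP, and work buffer blanks in among the reactions during extraction and injection. If those blanks show nucleotide, I'll remove the contamination and start over. If the preparation itself contributes ADP, I'll account for that batch's share before claiming any activity.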